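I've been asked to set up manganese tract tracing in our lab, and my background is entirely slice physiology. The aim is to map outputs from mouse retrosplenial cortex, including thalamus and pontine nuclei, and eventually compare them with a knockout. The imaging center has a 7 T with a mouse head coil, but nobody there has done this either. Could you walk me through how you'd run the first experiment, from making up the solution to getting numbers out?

Start with a pilot in three or four wild types to settle dose and timing.

1. Make fresh 100 mM MnCl2 (19.8 mg/mL of the tetrahydrate) in sterile water and filter it. Avoid ACSF, because phosphate and bicarbonate precipitate manganese.
2. Acquire a baseline 3D T1-weighted gradient echo, starting with TR 25 ms, TE 3 ms, a 25 degree flip and 125 micron voxels, averaged for about 30 minutes. Use isoflurane, maintain 37°C and check that coverage includes the pons.
3. With approved anesthesia and analgesia, inject 10 to 20 nL over five minutes through a glass pipette, roughly 2 mm behind bregma, 0.4 mm lateral and 0.6 mm deep. Avoid the sagittal sinus and wait ten minutes before withdrawing. Close with sutures, since clips spoil images.
4. Rescan identically at 1, 6 and 24 hours. The first scan checks placement and leakage. Direct targets, even as distant as the pons, may be brighter at 6 hours than at 24, because manganese arrives within hours and then clears as the injection site empties. Other regions keep gaining, so let the pilot decide which scan suits each target.
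5. Bias correct, register to the Allen atlas with ANTs and normalize to muscle. Calculate percent enhancement at each time in anterior and laterodorsal thalamus and pontine nuclei.

Check histology afterward, halving the concentration if there is a lesion. Use the pilot variance to size a blinded littermate comparison, adjusting for injection site signal. Manganese also reflects activity and transport, so confirm any knockout difference with an AAV tracer.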